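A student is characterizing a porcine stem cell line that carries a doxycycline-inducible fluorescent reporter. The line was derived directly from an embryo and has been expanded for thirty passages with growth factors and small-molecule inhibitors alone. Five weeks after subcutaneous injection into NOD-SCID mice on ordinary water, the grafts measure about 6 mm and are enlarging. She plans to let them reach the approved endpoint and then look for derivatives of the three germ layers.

**1. When can a long period without doxycycline spoil a teratoma assay?**

It can do so when self-renewal relies on doxycycline-driven reprogramming factors. That reliance may persist in the animal, so the graft regresses once dosing ends. Such tumors are best grown to almost 10 mm under induction and removed roughly a week after withdrawal.

**2. Does that concern apply to her grafts?**

It does not. Her line came directly from an embryo and renews itself without reprogramming transgenes. Doxycycline controls only a reporter, so its absence removes nothing that the cells need. Their continued growth in mice on ordinary water is consistent with this.

**3. How should she finish the experiment?**

She should proceed as planned, measuring regularly and harvesting at the approved endpoint, or earlier for welfare reasons. She should then examine histology and stain for βIII-tubulin, smooth muscle actin and SOX17. Since the reporter is uninduced, a pig-specific marker should identify donor cells. Pig-derived tissue from every germ layer would make the assay positive.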